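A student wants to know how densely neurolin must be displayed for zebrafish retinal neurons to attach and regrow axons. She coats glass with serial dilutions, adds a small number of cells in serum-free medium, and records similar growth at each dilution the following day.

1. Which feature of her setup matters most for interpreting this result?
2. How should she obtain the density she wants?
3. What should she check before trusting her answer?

**Answer 1.** The glass was never passivated. Even sparse, day-old cultures without serum can grow on it, apparently on their own released proteins, masking whatever neurolin contributes.

**Answer 2.** She should use gold nanodots at several known spacings, with cell-repellent polyethylene glycol (PEG) between them. Tethering neurolin by its membrane-proximal end fixes its orientation, while spacing sets its density. She then finds where each response fails.

**Answer 3.** PEG alone must stay clear of cells. She should also test untreated glass, since evidence for masking is mixed and fish neurons may differ.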